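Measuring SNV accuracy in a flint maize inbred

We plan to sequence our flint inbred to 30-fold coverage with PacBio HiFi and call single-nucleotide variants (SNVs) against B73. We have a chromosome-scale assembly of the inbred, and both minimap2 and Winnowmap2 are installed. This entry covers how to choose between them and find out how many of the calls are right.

1. Build truth from the assembly with dipcall (asm5), keep one-to-one regions, and validate with Merfin. This mask only controls where calls are scored. Flint reads lacking a one-to-one B73 counterpart still land inside it and can make over half the SNV calls false.
2. Default to minimap2 with pbmm2 parameters. Winnowmap2 equals it in diploid humans but scores lower small-variant F1 in plants against minimap2-built truth.
3. Simulate 10-fold and 30-fold HiFi reads from the assembly with PBSim3 and ccs, so that every read's origin is known.
4. Make a second set containing only reads with over half their bases from one-to-one regions. This removes the suspected source of errors.
5. Map both sets genome-wide with both aligners, call with GATK HaplotypeCaller, and score one chromosome with RTG vcfeval. Compare precision, since filtered recall will remain below the usual diploid level.
6. If precision stays low, examine the truth set, dosage errors and indel artifacts. If it recovers, mismapping is responsible. Stricter masks and a closer reference are unproven remedies, so try one and benchmark again.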